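A modeller who gives AlphaFold 3 a lone receptor naturally assumes that the prediction shows it without a partner. Yet I read that the program can tuck the receptor's floppy tail into the cavity meant for signalling proteins, where it probably imitates one and favours an open shape.

My other reading concerns snail neurons. A nitric oxide donor shifts their voltage in isolation, but can do almost nothing in an intact ganglion, whose own nitric oxide probably saturates the response. The mechanisms differ, but in both cases something left out by the investigator seems to be provided locally.

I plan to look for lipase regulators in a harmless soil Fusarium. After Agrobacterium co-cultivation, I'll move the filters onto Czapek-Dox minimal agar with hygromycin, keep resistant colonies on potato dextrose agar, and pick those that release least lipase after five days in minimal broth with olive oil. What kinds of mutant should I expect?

I'm counting on a recipe to tell me what is absent. As with the tail and the ganglion, a nearby source could make good the omission and hide a dependence. My candidates are the untransformed hyphae and bacteria on the filters, which may feed deficient transformants, though that explanation is untested. Rich agar would preserve those strains. In the broth they would starve, make little lipase and pass for regulatory mutants.

So I should expect that some hits may be auxotrophs, unable to make a nutrient, despite their selection on minimal medium. My screen will concentrate any that exist. I'll purify each hit from a single spore on rich agar, confirm that it is free of bacteria, and spot equal numbers of washed spores, well apart, on rich, antibiotic-free Czapek-Dox and screening media. After a week I'll compare them with the parent. For strains that thrive only on rich agar, I'll test whether supplements restore both growth and lipase.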